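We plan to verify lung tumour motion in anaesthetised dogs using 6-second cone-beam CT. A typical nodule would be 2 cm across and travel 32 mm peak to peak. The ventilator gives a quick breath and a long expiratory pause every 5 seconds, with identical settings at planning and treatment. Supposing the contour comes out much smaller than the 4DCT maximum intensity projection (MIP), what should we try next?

Best answer: Shallower breathing on the day is the usual suspect, but your fixed ventilator settings make that unlikely.

Look instead at how unevenly the object divides its time along its path. An image assembled from successive views favours positions that appear in many of them. Places visited briefly are seen from few angles, so they come out as faint, distorted smears.

Your nodule rests at exhale and hurries through everything else. I would suspect that the contour shows mostly the resting nodule, and accepting it could leave the inhale path outside your target volume.

In a lung phantom with exhale-weighted motion, this loss is abrupt. A 2 cm target matches the MIP up to 10 mm amplitude from centre, but from 15 mm it stays near 1.2 times its static volume, or 40% of the MIP and less. Your amplitude is 16 mm, although those limits aren't established in animals.

Don't count on another reconstruction algorithm, which doesn't rescue the phantom contour. Take a 60-second scan with the ventilation unchanged, register on the spine, and contour both scans with the same threshold and window. If brief sampling is responsible, the fast contour should sit at the exhale end, while the slow one should extend towards the full MIP. Keep the MIP as your envelope while you check.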